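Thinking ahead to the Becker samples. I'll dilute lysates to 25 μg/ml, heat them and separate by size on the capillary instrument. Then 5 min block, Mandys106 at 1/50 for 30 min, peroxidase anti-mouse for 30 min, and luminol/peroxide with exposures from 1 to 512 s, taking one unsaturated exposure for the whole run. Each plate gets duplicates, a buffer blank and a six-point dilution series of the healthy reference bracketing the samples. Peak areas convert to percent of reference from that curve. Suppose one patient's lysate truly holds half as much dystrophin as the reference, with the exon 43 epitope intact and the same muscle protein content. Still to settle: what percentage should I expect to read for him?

The obvious expectation is about 50%, since he has half the dystrophin in the same amount of muscle protein and the epitope is intact.

Could Mandys106 at 1/50 for 30 min leave epitopes unoccupied and make him read low? It may well not reach every one, but full occupancy is unnecessary. The reference dilutions see the same antibody for the same time, so whatever fraction is bound applies to them too and cancels in the conversion. Even if antibody began to run short at higher loads, that would bend the standard curve, and his peak would still match the half-strength reference. To bias the result, the antibody would have to bind his dystrophin differently from the reference protein, and an intact epitope on denatured protein gives little reason for that. Bracketing standards and a single unsaturated exposure keep the detection step comparable too.

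Expect about 50% of reference, with ordinary assay scatter of roughly 5 to 10 percentage points either way. The antibody dilution and incubation can stay as planned.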